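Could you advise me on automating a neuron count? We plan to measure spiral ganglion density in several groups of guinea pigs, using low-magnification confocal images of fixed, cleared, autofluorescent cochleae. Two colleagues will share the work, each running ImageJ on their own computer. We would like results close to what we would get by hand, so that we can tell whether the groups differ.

Have both colleagues install ITCN from UC Santa Barbara and work at a threshold of 0.1. Simply telling them to use ITCN is not enough, because the ImageJ website supplies another version under that name. On images of your kind it yields, on average, roughly 1.6 neurons for each one counted manually. If each person had a different download, a gap between groups could reflect nothing more than whose computer did the work.

Before they begin, open the plug-in on each machine and look for a threshold field. If it is missing, replace that installation. Then agree on the remaining settings. At 10×, a diameter above 17 µm and a minimum spacing of 8.5 pixels are workable, with the pixel value depending on your image scale.

Base the group comparison on whole-cochlea averages, since these come close to hand counts while local values can stray either way. Save the version and threshold with every results file, and rerun anything processed without the field before you merge the two colleagues' work.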